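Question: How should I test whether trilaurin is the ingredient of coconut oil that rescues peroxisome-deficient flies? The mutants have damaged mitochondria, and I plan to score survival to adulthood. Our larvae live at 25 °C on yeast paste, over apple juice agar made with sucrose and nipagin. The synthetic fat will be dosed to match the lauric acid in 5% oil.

Best answer: Most people would worry about underdosing, but you have already matched the oil. I would look at the background, which contains something that stresses the very system you hope to repair. A stress shared by all groups needn't cancel out, because a treatment with a small cost of its own may become too much when added to it.

Your nipagin can harm mitochondria, and synthetic fats can be mildly toxic. Together they can leave no visible rescue, probably through combined stress, though that explanation is untested. You would then discard an active ingredient.

Nipagin can hide a purified fat's benefit even while coconut oil works on the same agar, so pour fresh plates with and without it. On each, give no supplement, trilaurin or oil, to both mutants and healthy larvae. Start with five plates of 25 first instars per condition, and record microbial growth. Judge trilaurin against the unsupplemented group on its own agar, then ask whether that gain is larger without nipagin.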